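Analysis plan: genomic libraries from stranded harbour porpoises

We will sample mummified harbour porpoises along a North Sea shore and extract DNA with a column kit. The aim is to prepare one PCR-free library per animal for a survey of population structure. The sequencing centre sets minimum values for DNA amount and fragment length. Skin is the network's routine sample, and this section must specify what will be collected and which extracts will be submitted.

We will not select tissue by yield. In mummified common dolphins from western Portugal, extracted with one column kit, skin gives more and purer DNA, but frozen muscle gives less fragmented DNA. The harsher processing of skin may contribute. Because results differ between labs, and our species and climate differ too, the work will begin with a check.

From every porpoise we will cut ample muscle below and behind the dorsal fin, including deep layers, and freeze it at −20 °C. Backup skin will go into 96% ethanol. For the first few animals, both tissues will be divided between freezing and ethanol and extracted with matched digestion times. We will compare these extracts on a gel and by a long cetacean-specific PCR, since long fragments on a gel could be microbial.

Every candidate extract will have its fragment length measured, because concentration cannot stand in for integrity. Unless another combination amplifies long porpoise DNA better, we will submit each animal's most intact frozen-muscle extract that meets the centre's requirements.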